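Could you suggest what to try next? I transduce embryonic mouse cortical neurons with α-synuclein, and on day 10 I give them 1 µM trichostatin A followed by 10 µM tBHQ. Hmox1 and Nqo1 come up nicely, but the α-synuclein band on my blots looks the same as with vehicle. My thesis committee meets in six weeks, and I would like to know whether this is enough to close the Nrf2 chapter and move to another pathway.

Keep the chapter open until you have tried a gentler activator. At your dose, tBHQ starts to injure neurons, and its oxidative stress may erase whatever Nrf2 gains. That mechanism is not established, but induced target genes alone cannot show that the pathway had a fair test.

Start by plating astrocytes and astrocyte-free neurons separately. Expose each for 8 hours to 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA. Read activation from Srxn1 qPCR in the astrocytes, because neurons keep Nrf2 repressed. Read stress from Jun in the neurons, and count survivors at 24–48 hours. Then line up doses giving the same Srxn1 response and take an effective one with no Jun rise or death. CDDO-TFEA at 250 nM should qualify, but verify that in your hands.

Next, rerun your experiment with 8 hours of trichostatin A and 24 hours of that activator, blotting soluble and Triton-insoluble fractions separately. I would expect accumulated α-synuclein to drop with the combination, but not with either drug alone or in Nrf2-knockout neurons.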